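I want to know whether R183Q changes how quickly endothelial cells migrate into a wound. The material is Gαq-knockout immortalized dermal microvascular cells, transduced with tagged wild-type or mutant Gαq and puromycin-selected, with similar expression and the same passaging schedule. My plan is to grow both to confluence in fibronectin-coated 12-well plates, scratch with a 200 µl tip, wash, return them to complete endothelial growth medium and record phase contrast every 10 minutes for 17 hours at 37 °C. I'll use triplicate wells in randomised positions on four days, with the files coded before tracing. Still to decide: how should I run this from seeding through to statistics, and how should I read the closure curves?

The scratch assay was developed on adherent, contact-inhibited sheets that crawl faster than they multiply. Immortalized microvascular endothelial cells generally qualify, but active Gαq could change their growth, so division might masquerade as migration. With a rough doubling time of 30–40 hours, even unrestrained growth would add only about 15% more cells in eight hours. Confluence reduces that, and only the difference between lines matters. It could colour a small, late separation, but is unlikely to explain a clear early one. Your movies will show the mitoses, so I would not add mitomycin C.

The method also assumes comparable starting sheets. Mutant cells could be larger or less cohesive, but differences big enough to matter should be visible before you scratch.

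Your plan is sound. Seed roughly 150,000–200,000 cells per well on identically coated fibronectin, without puromycin, and adjust so that both lines have been confluent for about a day. Scratch once with a fresh tip, wash twice gently and add warm complete medium. Start promptly under humidified 5% CO₂, recording two or three fields per well. Exclude peeled edges and outlying starting widths by preset rules.

Plot area recovered divided by twice the wound length, which gives advance per edge in micrometres and avoids the width dependence of percentage closure. Expect a short lag, a nearly linear phase and a plateau. Fit one common window before any edges meet, perhaps 2–8 hours. Average fields within wells and wells within days, then compare the four pairs by paired t-test, reporting the speed difference and confidence interval. Different early slopes indicate different migration speeds, while offset parallel curves indicate different lags. If the curves separate only late, count mitoses and track edge cells before crediting migration.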